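**Study guide: present but unstained**

A molecule can look scarce simply because the site used to detect it is out of reach.

Clumps of huntingtin protein may stain as empty rings with one antibody and as solid bodies with another. The core contains protein, but probably offers less of the first antibody's site. Nobody yet knows why.

An HIV envelope protein can be plentiful on cells yet barely bind an antibody against its receptor-binding site, because a neighbouring sugar chain obstructs it. Antibodies aimed elsewhere reveal the protein.

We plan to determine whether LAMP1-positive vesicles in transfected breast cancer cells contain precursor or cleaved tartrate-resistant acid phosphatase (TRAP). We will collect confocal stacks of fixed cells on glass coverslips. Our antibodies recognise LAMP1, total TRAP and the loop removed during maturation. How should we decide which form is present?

Only one site distinguishes the forms, so hiding it would mimic losing it.

- **Site at risk:** the loop matches the huntingtin and receptor-binding sites.
- **Evidence of presence:** total staining matches each second antibody.
- **Likely error:** precursor is called cleaved, as cores are called empty or envelope scarce.

Here a second antibody cannot settle things, because real cleavage gives the same disagreement. Total-positive, loop-negative vesicles occur even where cleaved TRAP is undetectable, perhaps through masking.

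Start with control cells whose reducing blot shows only precursor. Stain them identically, and compare each TRAP antibody's three-dimensional Pearson correlation with LAMP1 over at least three cultures. Confirm any gap unique to cleaving cells by blotting isolated vesicles. If the control retains the gap, leave the form undecided.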